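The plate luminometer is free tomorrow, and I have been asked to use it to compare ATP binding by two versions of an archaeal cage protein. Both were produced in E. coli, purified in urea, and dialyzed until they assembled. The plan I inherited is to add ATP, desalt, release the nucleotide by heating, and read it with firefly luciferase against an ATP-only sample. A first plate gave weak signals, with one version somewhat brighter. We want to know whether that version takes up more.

Luciferase will respond to any ATP that heating releases, including ATP the cages brought from E. coli. Urea and dialysis may not have removed it all, and the two preparations could have kept different amounts. The ATP-only sample cannot show that, so the brighter version might just have started with more.

Each version therefore needs its own tube with no added ATP. I will desalt and heat those alongside the ATP-treated proteins, ATP alone, and buffer, all in replicate. I will measure recovered protein and convert light to moles using standards in ATP-free buffer, spiking extracts to check for inhibition.

For each version, I will calculate (treated protein − ATP alone)/recovered monomer, then subtract (untreated protein − buffer)/its recovered monomer. I will show total, baseline, and gain, and compare the gains against their uncertainty.

Little is known about which proteins retain nucleotide, so these baselines may prove negligible, but with weak signals I have to look. My write-up will also say that this readout misses ADP and that desalting makes the occupancies minimum values.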